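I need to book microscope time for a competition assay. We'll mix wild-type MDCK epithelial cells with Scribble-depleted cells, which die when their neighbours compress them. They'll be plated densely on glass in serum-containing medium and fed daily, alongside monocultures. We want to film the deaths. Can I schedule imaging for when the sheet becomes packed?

Many cells will share little medium, and an overlooked shortage can stall a process that needs the missing nutrient. That recalls differentiating mouse stem cells, where crowding can spare metabolically defective losers, probably by using up the proline that represses their survival response. Labs differ on that, so I'd check density in such an assay.

But that trap requires killing that runs through nutrient uptake. Our losers die from compression. This is mechanical competition, which crowding promotes, so thinning the culture would weaken the very stimulus I want.

I'll keep the dense plating and normal feeding, book the microscope from confluence onwards, and score deaths against the monocultures as usual.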